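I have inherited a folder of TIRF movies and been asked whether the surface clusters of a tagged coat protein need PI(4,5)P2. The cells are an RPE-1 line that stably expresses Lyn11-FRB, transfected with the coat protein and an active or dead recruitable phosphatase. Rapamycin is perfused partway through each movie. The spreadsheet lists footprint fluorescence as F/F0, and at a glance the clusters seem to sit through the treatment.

The natural first move is to overlay the two F/F0 averages and call the clusters insensitive. But every cell in this line has the anchor, which can itself reduce a protein's membrane localization. I might be watching only stubborn survivors. Dividing by F0 would hide that, and so would comparing with dead enzyme.

I need the parental line. I will image the protein there, in the anchor line and with the whole system, at equal expression, DNA load and time, plus free EGFP as a floor. TIRF gives me no clean cytosolic value, so I will take confocal sections and compare unscaled L = 100 × M/(M + C), from mean membrane and cytosol intensities. I will inspect the clusters too.

Then I will give parental cells the protein plus constitutive 5-phosphatase IV, inactive enzyme or empty vector for around 14 hours. Separate dishes must show PI(4,5)P2 reporter loss and phosphatidylserine reporter retention.

If only active enzyme removes the clusters, that supports dependence, perhaps during recruitment or assembly, perhaps indirectly. It would not prove that the anchor flattened my traces, since oligomerization could also hold existing clusters in place.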